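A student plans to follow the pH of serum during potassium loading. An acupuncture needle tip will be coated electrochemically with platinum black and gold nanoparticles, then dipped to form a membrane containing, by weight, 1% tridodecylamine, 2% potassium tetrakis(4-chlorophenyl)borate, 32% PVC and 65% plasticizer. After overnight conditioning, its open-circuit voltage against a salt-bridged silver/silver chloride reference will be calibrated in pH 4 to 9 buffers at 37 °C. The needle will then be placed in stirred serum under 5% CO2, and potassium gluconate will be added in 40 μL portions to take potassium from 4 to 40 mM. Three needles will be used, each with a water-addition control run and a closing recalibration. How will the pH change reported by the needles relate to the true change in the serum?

If these needles gave a wrong answer despite good controls, I would look at potassium interference, since neither adding water nor recalibrating tests for it. A properly formulated tridodecylamine membrane rejects potassium well enough to ignore 40 mM, but that requires more amine than borate.

Your recipe reverses this. The molecular weights are about 522 and 496, so you have roughly 2.1 moles of borate per mole of amine. Essentially all the amine will be protonated, leaving none free to fix the membrane's proton activity, and the surplus borate will act as an ordinary cation exchanger that prefers potassium to sodium. Calibration will probably be poor, although differing buffer cations or exposed platinum could produce a deceptively plausible slope.

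Serum sodium will mask only part of the response. With 140 mM sodium and a rough tenfold to hundredfold potassium preference, your additions would raise the voltage by about 30 to 55 mV. The true pH should barely move, because gluconate is a very weak base and the serum is buffered under fixed CO2.

Expect a false acidification of roughly 0.5 to 0.9 units, or an uninterpretable reading if calibration fails. Cut the borate to about 0.5% by weight, confirm that potassium additions leave the voltage steady at constant pH, and check the serum with a glass electrode.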